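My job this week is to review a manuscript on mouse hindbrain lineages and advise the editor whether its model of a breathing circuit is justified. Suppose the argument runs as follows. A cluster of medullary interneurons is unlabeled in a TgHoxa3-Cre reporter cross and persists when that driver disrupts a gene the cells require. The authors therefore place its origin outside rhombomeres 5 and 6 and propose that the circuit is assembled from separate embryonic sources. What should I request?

I must ask for the exclusion to be repeated with a driver whose full r5/r6 coverage is verified. At E11.5, MafB-Cre recombines all of r6 and TgHoxa3-Cre does not. The missing label and the surviving cluster look like two lines of evidence, but both depend on the same incomplete driver.

That difference can overturn a conclusion. The Lbx1/Phox2b neurons beside the nucleus ambiguus persist when TgHoxa3-Cre drives an Lbx1 frameshift. With MafB-Cre, no recognizable group remains, and pups die within roughly two hours.

I will request separate crosses of both drivers to one reporter, embryos from the stage when these interneurons are specified, Hoxb4 staining of the r6/r7 boundary, and labeled fractions for each animal. Any new mutants should be examined immediately after delivery. If only MafB-Cre labels the cluster, the authors must withdraw the exclusion, and must check r7 recombination and late Cre expression before naming a segment.

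I will recommend major revision, and accept an origin outside r5/r6 only if the cluster stays unlabeled under complete coverage.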